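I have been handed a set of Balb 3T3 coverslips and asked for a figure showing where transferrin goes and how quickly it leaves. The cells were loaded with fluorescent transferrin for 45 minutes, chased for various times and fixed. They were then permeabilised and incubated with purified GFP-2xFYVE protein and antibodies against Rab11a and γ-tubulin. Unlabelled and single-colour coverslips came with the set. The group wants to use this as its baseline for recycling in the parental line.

I should analyse these in the ordinary way and report them as the baseline. The name 2xFYVE made me pause, because when living cells express it, it can tie up PI3P and disperse the central Rab11a compartment while leaving transferrin release normal. Here it was applied as a stain after fixation. All trafficking had finished before the probe arrived, so it cannot have redirected anything, and I have no expression level to control for.

First, I will choose confocal settings that avoid saturation in the unchased sample, which should be brightest, and hold them constant across the series. The single-colour coverslips will reveal any bleed-through, and the unlabelled one will give me autofluorescence.

Second, I will pick fields without looking at the transferrin channel and take stacks through the full depth of the cells. The recycling compartment sometimes sits under the nucleus, where a single plane could miss it.

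Third, I will outline each cell, subtract background and sum its transferrin signal. Dividing the mean at each chase time by the mean at time zero gives the fraction retained. I will plot that against time and read off when half has gone.

Fourth, I will describe location in the unchased cells. I can find the centrosome from γ-tubulin and calculate three-dimensional Manders coefficients, taking the transferrin intensity within Rab11a-positive voxels over total transferrin intensity. The same calculation with the 2xFYVE stain gives the share in PI3P-positive endosomes. One thresholding rule will apply throughout.

Finally, I will choose cells near the middle of those measurements for the image panels and put the retention curve beside them. The legend will give the number of cells and independent preparations, and will state that PI3P was detected with purified protein after fixation. I can start with the coverslips I have.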